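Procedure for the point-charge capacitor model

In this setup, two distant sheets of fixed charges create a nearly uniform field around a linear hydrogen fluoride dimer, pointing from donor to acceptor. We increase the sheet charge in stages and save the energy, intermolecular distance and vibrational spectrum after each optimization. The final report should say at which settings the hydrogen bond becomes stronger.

A quick reading of the distances would miss real strengthening, because the contact can hold its length while binding increases.

1. Optimize each monomer, dipole aligned, between identically charged sheets, so its own stabilization is not counted as binding.

2. Report D = E_donor + E_acceptor − E_dimer at each setting, since this measures the cost of separation. Exclude the sheets' self-energy throughout.

3. Check for a growing donor stretch red shift, which supports strengthening qualitatively above roughly 0.5 V/Å. Near that field, trust D, because the stretch can soften without any gain in binding.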